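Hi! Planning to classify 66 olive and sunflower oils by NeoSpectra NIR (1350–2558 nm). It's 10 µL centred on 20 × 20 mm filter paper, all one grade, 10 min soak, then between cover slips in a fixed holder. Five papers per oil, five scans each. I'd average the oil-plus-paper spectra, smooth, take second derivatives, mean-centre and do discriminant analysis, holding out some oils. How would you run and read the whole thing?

The oil first wicks outward and into the paper. Ten microlitres over 4 cm² is equivalent to a layer roughly 25 µm thick, well within the pore capacity of ordinary filter paper, so little should drain or transfer to the slips. Triglycerides will neither evaporate nor oxidise appreciably in ten minutes. Spreading does alter how much oil lies in the beam, but these oils have fairly similar viscosities, and fixed timing, temperature and centring should keep the effect modest.

The light then samples both oil and cellulose, raising the question of whether unsubtracted paper could mask the differences. Averaging, linear smoothing and differentiation carry a constant paper spectrum through as a constant, which mean-centring removes. Subtracting an average blank first would therefore give the same centred data. Only variation in the paper survives, such as thickness and moisture, and an average blank would not remove that either. It would have to rival the oil differences at the informative bands to spoil classification. One grade, five papers and second derivatives should limit it, with moisture mainly affecting regions near 1450 and 1940 nm.

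The plan can be run as written. Store the papers together, interleave the oil types and refresh the white reference regularly. Convert to log(1/R), average scans and then papers to give one spectrum per oil, and apply a Savitzky–Golay second derivative. Hold out about a third of the oils, balanced by class, and calculate the centring mean from the training oils alone. Fit PLS discriminant analysis, or linear discriminant analysis on a few principal components, choosing complexity within the training set.

Good separation is the likeliest result, with weight near 1700–1770, 2140 and 2300–2350 nm reflecting differences in unsaturation. Report the held-out confusion matrix, and check whether any sunflower oils assigned to olive are high-oleic varieties. No paper subtraction is needed.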